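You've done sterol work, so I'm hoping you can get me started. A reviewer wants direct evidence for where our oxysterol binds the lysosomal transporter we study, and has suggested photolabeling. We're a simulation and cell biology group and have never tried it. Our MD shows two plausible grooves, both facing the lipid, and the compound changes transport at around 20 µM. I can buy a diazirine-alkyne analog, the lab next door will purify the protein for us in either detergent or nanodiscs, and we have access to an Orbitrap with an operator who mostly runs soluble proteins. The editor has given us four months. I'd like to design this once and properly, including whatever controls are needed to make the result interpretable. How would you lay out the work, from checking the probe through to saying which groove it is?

I'd map adducts on purified protein, rank them by competition and saturation, then test both grooves by mutation. Start making two or three mutants per groove now, and ask the editor whether competable labeling plus mutagenesis would suffice if mapping fails.

Spend the first three weeks validating the probe. It should alter transport like your oxysterol, and its diazirine should reach distinguishable residues in the two grooves in your simulations. If it is inactive, try another diazirine position. Use nanodiscs for the more realistic lipid surface, or DDM if labeling is poor, and minimize cholesterol and its hemisuccinate, which may compete.

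By week six, establish labeling on gels. Incubate about 1 µM protein with 1, 3, 10 and 30 µM probe for 30 minutes at its working pH. Irradiate cold at 365 nm, trying 2 to 15 minutes, then neutralize, click on a fluorescent azide and load without boiling. Include no-UV, no-probe, excess parent and inactive sterol controls with matched solvent. Try 50 to 100 µM competitor, checking solubility. The scaffold protein is a handy internal control, since its labeling should not fall with specific competition.

Give months two and three to MS, but have the operator test unlabeled protein immediately, because missing coverage of either groove would bias your answer. Start with 20 to 50 µg per sample, separate trypsin and chymotrypsin digests, and a C8 column run to high organic with blanks between samples. Search for the probe mass minus nitrogen on any residue, allowing water and sterol losses, and inspect spectra manually. Quantify each peptide's labeled fraction across the probe titration, then with and without competitor at low probe concentration in three independent labelings. If adducts are scarce, enrich with cleavable biotin and adjust the search mass.

Competition strengthens the case for a groove, but its absence doesn't exclude one, since a weak, poorly soluble parent may not displace a tighter-binding probe. Keep uncompeted adducts that appear at low probe concentration and plateau as unresolved. Some will be probe-specific or nonspecific, so let the mutants decide.

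Use the last month to test mutants and write. The most convincing result is a competable adduct in one groove, whose mutation reduces labeling and oxysterol sensitivity while sparing basal transport and lysosomal localization. If some response remains, revisit the other groove. Diazirines favor acidic residues and can label a helical turn or two from the parent's pocket, so claim the groove rather than an exact pose.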